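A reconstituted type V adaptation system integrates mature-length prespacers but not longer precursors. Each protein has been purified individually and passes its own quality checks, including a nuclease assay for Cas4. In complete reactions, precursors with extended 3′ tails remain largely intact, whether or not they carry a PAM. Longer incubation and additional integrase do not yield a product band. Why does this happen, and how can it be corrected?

The most likely explanation is that Cas1 is inhibiting Cas4. Integration of mature prespacers shows that the integrase works, while intact precursors place the block at trimming. Separately purified type V-A Cas1 can shut off Cas4 regardless of PAM, perhaps by binding it or shielding the DNA, so extra integrase will not help. This may not hold for every type V system, so compare precursor cleavage by Cas4 with and without Cas1.

First, stage the reaction. Incubate 10 nM PAM-bearing precursor with about 5 µM Cas4 alone for 30 minutes at 18 °C, with 25 mM KCl, 10 mM magnesium and 1 mM DTT. Add 1 µM Cas1, 5 to 10 µM Cas2 and target for 30 minutes at 30 °C. Titrate Cas4 dose and time, since it can destroy the substrate, and sequence junctions to check PAM removal. Alternatively, coexpress all three proteins and purify through one tag on Cas4.

If Cas4 alone does not trim, it may need its partners, as in some type I systems. Preincubate all three with precursor for 30 minutes on ice, then add metal and warm. Test association by pull-down or gel filtration, with and without DNA. Moving or removing tags may restore binding.

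Next, suspect the substrate. Cas4 recognises the PAM complement in the single-stranded 3′ tail, so a motif on the wrong strand or at the wrong distance behaves like no PAM at all. Confirm the motif from natural protospacers and vary its position and the duplex length by a few nucleotides. Make the opposite end mature, because many systems rely on host exonucleases to trim that side.

The remaining possibility is weak Cas4 activity under integration conditions. Repeat its nuclease assay in that exact buffer, include a catalytic mutant to exclude contaminating nucleases, and compare magnesium with 1 to 2 mM manganese. A colourless concentrated prep with little absorbance near 400 nm suggests loss of the iron-sulfur cluster and should be remade.

Score these tests by trimming of a labelled strand on a denaturing gel, with the mature oligo as a marker. If trimming remains absent, add a 3′ exonuclease such as ExoT, or host extract, to test for a missing factor. Mature prespacers can support integration studies meanwhile.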